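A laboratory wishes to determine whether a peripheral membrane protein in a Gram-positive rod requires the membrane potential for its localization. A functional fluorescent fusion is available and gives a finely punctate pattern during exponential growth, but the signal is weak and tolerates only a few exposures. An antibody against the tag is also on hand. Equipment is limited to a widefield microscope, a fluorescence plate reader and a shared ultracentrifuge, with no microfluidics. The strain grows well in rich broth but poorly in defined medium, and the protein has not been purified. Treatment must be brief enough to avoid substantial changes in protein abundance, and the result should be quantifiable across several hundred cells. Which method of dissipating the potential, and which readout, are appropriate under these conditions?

Use valinomycin with high potassium, and read out localization from single widefield images of live cells. This collapses the potential specifically, whereas CCCP also removes the pH gradient.

Grow cells to an OD600 of about 0.3 in rich broth with 50 mM HEPES at pH 7.5 and 300 mM KCl in place of NaCl. Add 30 µM valinomycin for five minutes with shaking, alongside a solvent control. Mount without washing on pads containing the same potassium and drug, and image within five minutes, because oxygen depletion also depolarizes cells. Confirm depolarization in the plate reader with about 1 µM DiSC3(5). If valinomycin works poorly, use 100 µM CCCP, although it interferes with that dye.

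Focus in phase contrast and expose each field once. Measure the background-subtracted ratio of membrane to cytoplasmic signal in several hundred cells per condition across three cultures. Score the number and brightness of puncta separately, since depolarization can cluster a protein without releasing it. In Bacillus subtilis, valinomycin gathers some fluid membrane domains into large patches, and MurG appears to follow them without needing the potential to bind. If your puncta coarsen, check for a similar indirect effect with the fluid-domain dye DiIC12. GFP-MinD is a good positive control in Bacillus, and an untagged strain gives the autofluorescence.

Use the antibody to check that the fusion remains intact and equally abundant. Fractionation is a poor readout here, because lysis abolishes the potential in the control too. If the signal is too weak, try 2 × 2 binning and pads made without broth but with glucose.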